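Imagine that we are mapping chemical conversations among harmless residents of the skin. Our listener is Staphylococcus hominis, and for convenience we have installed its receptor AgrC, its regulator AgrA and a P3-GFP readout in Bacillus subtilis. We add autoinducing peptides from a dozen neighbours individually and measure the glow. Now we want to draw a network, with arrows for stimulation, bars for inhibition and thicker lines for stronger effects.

Compete every neighbour's peptide against the listener's own, and verify the important links in S. hominis before you draw them. A transplanted receptor can give a different answer from the one it gives at home. The S. aureus peptide AIP-III, for example, blocks AgrC-I in its own species, yet in Bacillus it delivers around 70 percent of the cognate response. You would draw an arrow where a bar belongs.

Line thickness can mislead you too. AgrA can drive so much expression unprompted that full stimulation merely doubles the glow.

So begin with uninduced, vehicle and saturating cognate controls, and adjust the inducer if background is high. Work in blank-corrected fluorescence per unit of optical density. Divide each peptide's change from vehicle by the cognate peptide's change, keeping the sign. Then look at your mixtures. A peptide that brightens cells alone but dims them in competition may be an inhibitor natively. Compare strengths by titration.

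Most links will probably hold, but the evidence covers few receptors. Only the native reporter will tell you which of yours do.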